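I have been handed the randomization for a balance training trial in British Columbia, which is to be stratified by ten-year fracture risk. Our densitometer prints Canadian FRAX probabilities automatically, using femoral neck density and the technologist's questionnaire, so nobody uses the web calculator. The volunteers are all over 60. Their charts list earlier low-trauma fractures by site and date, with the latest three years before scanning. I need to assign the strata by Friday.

The printout is still FRAX, so it treats every fracture history as one "yes". Copying it would put some volunteers in too low a stratum. I need the charts. Where I find at least two qualifying fractures, I will multiply major osteoporotic probability by 1.3 and hip probability by 1.7. A single clinical vertebral fracture gets only the 1.3 on major osteoporotic probability. Other lone fractures, even hip, stay as printed. Then I can stratify. I will keep the printed values too, since these factors lack external validation.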